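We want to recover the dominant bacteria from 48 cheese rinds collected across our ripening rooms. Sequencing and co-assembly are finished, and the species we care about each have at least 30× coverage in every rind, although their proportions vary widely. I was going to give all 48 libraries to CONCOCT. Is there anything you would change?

Your plan is sound. Large sample numbers can hurt CONCOCT when a fixed budget pushes individual coverages toward zero, so that pseudocounts and counting noise distort their logarithms. Your targets reach 30× in every rind, well clear of that range, and the extra rinds supply useful contrasts.

Map each library to the co-assembly, retain all 48 coverage columns and run CONCOCT normally. Experience with sample numbers varies between laboratories, so confirm your bins' completeness and contamination using single-copy genes, and compare their taxonomy with available references.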